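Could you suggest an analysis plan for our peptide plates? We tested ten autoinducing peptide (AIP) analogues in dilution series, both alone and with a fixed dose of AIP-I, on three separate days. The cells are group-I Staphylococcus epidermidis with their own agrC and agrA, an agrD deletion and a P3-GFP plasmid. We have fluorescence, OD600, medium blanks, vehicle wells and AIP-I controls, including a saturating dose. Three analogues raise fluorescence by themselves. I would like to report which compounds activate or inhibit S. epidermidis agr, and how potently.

You can use the standard analysis. Activation by a lone peptide becomes hard to interpret when AgrC and AgrA have been moved into Bacillus subtilis. In that host, some native inhibitors turn the reporter on, with S. aureus AIP-III giving roughly 70% of the cognate response on AgrC-I. Basal AgrA activity can also cut the window to around twofold. Your receptor is in its own species, which is also the species you want to describe, so your readings answer the question directly.

1. Subtract the medium blanks from fluorescence and OD600, then divide the first by the second to obtain F. Flag doses that impair growth, since sick cells can resemble inhibited ones.

2. Check that saturating AIP-I and vehicle separate cleanly on each plate, as you would for any assay.

3. For compounds given alone, calculate percent activation as 100 × (F_sample − F_vehicle)/(F_saturating − F_vehicle), using controls from the same plate.

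4. For mixtures, calculate percent inhibition as 100 × (F_fixed − F_mixture)/(F_fixed − F_vehicle). Here F_fixed is the signal from your fixed AIP-I dose without any analogue.

5. Fit each day's dose–response curves. Report EC50 and maximum response for activation, and IC50 and remaining signal for inhibition, with the variation across days. Where a curve has no plateau, give a bound.

6. Assign the usual labels. Your three analogues are agonists if their increases are reproducible and dose dependent, or partial agonists if they level off below the AIP-I maximum. Compounds that only reduce the AIP-I response are inhibitors, and those that do neither are inactive over the tested range.

State the strain, reading time and competing AIP-I concentration with your table, because IC50 depends on the conditions. You can write this up from the plates you already have.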